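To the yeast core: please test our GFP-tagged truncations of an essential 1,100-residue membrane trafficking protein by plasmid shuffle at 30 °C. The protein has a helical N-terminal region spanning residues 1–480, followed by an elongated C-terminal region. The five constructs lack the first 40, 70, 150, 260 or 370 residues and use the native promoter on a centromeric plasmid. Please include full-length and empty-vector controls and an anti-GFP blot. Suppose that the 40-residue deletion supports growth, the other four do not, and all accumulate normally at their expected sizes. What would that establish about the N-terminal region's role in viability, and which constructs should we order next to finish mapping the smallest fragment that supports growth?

Start with what a shuffle measures, which is whether a construct can keep cells alive once the wild-type plasmid is lost. Growth with full-length protein and none with empty vector would show that the selection works and the tag is tolerated. The native promoter and centromeric plasmid make gross overexpression unlikely, and the blot argues against degradation. A blot cannot, however, tell you that a protein is properly folded.

Now look at where the cuts fall. The helical region runs to residue 480, so even the largest deletion leaves 110 residues of it behind. All four failing constructs therefore carry an incomplete piece of that region. Helices usually pack against one another, and removing some can expose sticky surfaces on the rest. Such a remnant could misdirect the protein or obstruct its C-terminal region while accumulating perfectly well.

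This means that two explanations predict your result. The region may perform an essential job that is lost once the deletion passes residue 40. It may also be dispensable as a whole, yet disable the protein when partly removed. Four failures look like strong agreement, but they could all share this one cause, so you cannot assume that a still shorter protein must fail too.

That affects what to order. Cuts between 40 and 70 would locate where the damage begins, but if residues 481–1100 support growth alone, that boundary would be irrelevant to the smallest fragment. The other end also needs mapping, because nothing so far has shortened it.

The result would establish that residues 1–40 are dispensable at 30 °C, but not that the N-terminal region is essential. A disabling remnant is a real, unproven risk. Order the complete deletion, 481–1100, together with C-terminal truncations 41–1000, 41–850, 41–700 and 41–480, and test them as before. Together these should show which region contains the smallest working fragment, before you refine its ends.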